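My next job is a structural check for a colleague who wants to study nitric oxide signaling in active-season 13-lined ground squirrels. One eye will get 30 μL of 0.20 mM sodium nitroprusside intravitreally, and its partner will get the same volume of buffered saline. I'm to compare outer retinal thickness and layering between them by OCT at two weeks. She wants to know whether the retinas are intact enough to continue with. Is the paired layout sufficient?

What would make me distrust the saline eye? With 30 μL of nitroprusside at 1.2–1.5 mM, these squirrels develop outer retinal degeneration in most treated eyes and in around half of the saline-injected partners. Two matching eyes can then be two damaged eyes. For that work I'd need to judge each eye against its own earlier scans and add animals receiving only vehicle.

Her concentration is 0.20 mM, though. That falls within 0.10–0.25 mM, where neither eye degenerates. The species, season and volume also match, so I'm not stretching that range to different conditions. My readout is purely structural, and I'm making no claim about signaling in either eye.

The partner eye is therefore a sound reference, and it accounts for the needle, the injected volume and differences between animals. A separate control group would use more squirrels without helping to answer her question.

I'll keep the paired layout, scan matching locations with the treatment labels masked, and report the treated-minus-saline thickness difference with its confidence interval.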